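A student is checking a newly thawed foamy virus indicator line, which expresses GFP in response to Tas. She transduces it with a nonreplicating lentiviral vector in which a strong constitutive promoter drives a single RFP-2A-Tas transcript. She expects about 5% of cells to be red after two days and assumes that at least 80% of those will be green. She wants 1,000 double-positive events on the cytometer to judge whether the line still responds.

Question 1. Is she justified in expecting most red cells to be green?

Yes. Low overlap arises when RFP has an independent promoter while Tas must start from the weak internal promoter of a foamy virus genome. Many marked cells then lack Tas. Her vector makes both proteins from one strongly expressed transcript, so red cells should contain Tas and the ordinary expectation holds.

Question 2. How many cells should she record?

She should divide the desired count by the expected double-positive frequency. This gives 1,000/(0.05 × 0.8), or 25,000 live single cells. She can set gates with untransduced and single-color controls and acquire as usual, with no extra allowance for silent viral genomes.

Question 3. How should she interpret the overlap?

She can read it directly as the proportion of Tas-expressing cells that respond. If most red cells are green, the line passes her check. If few are, she should examine the indicator cells and detector settings. The conclusion applies to the amount of Tas this vector supplies, which may exceed that during infection.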